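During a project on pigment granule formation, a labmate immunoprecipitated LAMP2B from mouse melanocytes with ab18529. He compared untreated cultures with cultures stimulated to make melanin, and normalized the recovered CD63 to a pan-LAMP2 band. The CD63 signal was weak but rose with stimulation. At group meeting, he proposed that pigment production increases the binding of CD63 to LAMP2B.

Bands in a pulldown come from everything the antibody captures, together with whatever those proteins carry. For ab18529, that can include substantial LAMP2A and its associates CD63 and Alix. More LAMP2A on the beads could thus raise CD63 without any change in LAMP2B binding. Normalizing to pan-LAMP2 hides the problem by pooling isoforms that migrate together.

He should reprobe eluates from both conditions with an antibody verified to recognize mouse LAMP2A specifically. This check is essential because the cross-reactivity is known only qualitatively, from one human cell line.

If he finds LAMP2A, he should disrupt exon 9A and repeat both conditions, making sure that LAMP2B and CD63 remain in the starting lysates. CD63 that still co-precipitates, and is lost when LAMP2B is removed instead, supports a LAMP2B association whose response to stimulation he can then measure. CD63 that drops out with LAMP2A depended on that isoform.

For now, he can say that stimulation increased CD63 recovery with ab18529, while the isoform responsible remains unknown.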